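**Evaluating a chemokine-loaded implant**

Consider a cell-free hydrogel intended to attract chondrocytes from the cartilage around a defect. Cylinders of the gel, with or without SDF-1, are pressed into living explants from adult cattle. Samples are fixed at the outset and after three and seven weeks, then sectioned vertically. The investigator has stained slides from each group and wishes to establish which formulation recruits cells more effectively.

Cells on such implants appear to come largely from the articular surface, which loosens during culture and releases chondrocytes. Deteriorating controls can therefore outscore a protective treatment, and counts must be read beside erosion.

Score both blind in every section, using fresh explants as the baseline.

| Score | Whole articular surface | Implant cells |
|---|---|---|
| 0 | Smooth | None |
| 1 | Lamina splendens (thin top layer) lost | 1–4 |
| 2 | Moderate superficial erosion | 5–19 |
| 3 | Complete surface loss | Confluent |

Retain raw counts, recording interior cells and cartilage outgrowth separately. Summarize each explant once, then compare treatments at each time, both unadjusted and at similar erosion grades. Without overlapping grades, attraction and release are inseparable.

Higher counts with greater erosion suggest release, whereas higher counts with equal or less erosion support recruitment or proliferation. Lower counts with smoother surfaces suggest protection without excluding attraction. Confirm delamination by scanning electron microscopy, and stain for collagen I before claiming repair.

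The evidence is correlational and varies between laboratories, and grade matching is unvalidated. Check the relationship by plotting counts against erosion in several animals.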